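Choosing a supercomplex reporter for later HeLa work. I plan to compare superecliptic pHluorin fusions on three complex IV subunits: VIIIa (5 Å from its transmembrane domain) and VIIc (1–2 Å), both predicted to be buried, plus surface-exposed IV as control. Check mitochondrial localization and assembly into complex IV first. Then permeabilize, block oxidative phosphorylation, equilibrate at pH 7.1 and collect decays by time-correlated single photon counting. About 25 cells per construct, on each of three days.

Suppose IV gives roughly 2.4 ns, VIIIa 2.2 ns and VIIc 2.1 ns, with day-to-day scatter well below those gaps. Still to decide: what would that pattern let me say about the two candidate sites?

The comparison depends on what differs between the constructs besides burial. Local pH could affect pHluorin, but permeabilization, respiratory blockade and equilibration at pH 7.1 leave little to sustain a difference between sites on one complex.

Proximity to the protein-rich inner membrane could also shorten the lifetime by raising the local refractive index. However, the subunit IV control is tethered to the same complex in the same membrane, so most of that effect cancels. Its probe may sit somewhat farther out, but the observed shortenings are about 8% and 13%. With lifetime varying roughly as the inverse square of refractive index, these require index increases of about 4% and 7%, roughly equivalent to several hundred additional milligrams of protein per millilitre. Close protein neighbours explain that more readily than a small change in height above the membrane.

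The pattern therefore supports both candidates occupying more crowded surroundings than the exposed site, as predicted for burial in a supercomplex. Both are reasonable reporters, with VIIc offering the larger contrast, 0.3 ns against 0.2 ns. Its shorter tether may contribute, so this does not establish that the native site is more deeply buried. Before the later work treats lifetime as a measure of assembly, disrupting supercomplexes should be shown to narrow the gap to IV.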